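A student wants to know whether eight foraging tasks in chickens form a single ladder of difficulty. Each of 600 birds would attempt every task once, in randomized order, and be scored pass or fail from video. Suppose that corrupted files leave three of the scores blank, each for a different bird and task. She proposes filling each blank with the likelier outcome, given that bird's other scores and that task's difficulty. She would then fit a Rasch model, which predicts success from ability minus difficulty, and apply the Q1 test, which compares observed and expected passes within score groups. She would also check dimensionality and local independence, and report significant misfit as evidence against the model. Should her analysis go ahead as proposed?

My first hesitation is that filling a blank with its likelier outcome makes the data tidier than real behaviour. A Rasch model expects some surprises, and responses that are too predictable can themselves register as misfit. So could she get a significant Q1 from her own filling rule, even if the chickens really follow one ladder?

I need the scale of it. There are 600 times eight, or 4,800 scores, and she is filling three, each for a different bird and task. Probably only about one will differ from what the bird actually did. At worst, three birds each shift by one point, and three task totals each change by one. With score groups generally holding dozens of birds, that should barely move the statistic. It could tip a result sitting right on the threshold, but such a result would be borderline under any handling. Corrupted files also give me no reason to suspect that the blanks conceal a particular kind of performance.

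What else could pass for failure of the model? Learning or fatigue might affect later attempts, but randomized order keeps those effects from attaching consistently to particular tasks. Strong carryover between tasks, or a second ability shared by a few of them, would be a real departure from the model, and she is already checking local independence and dimensionality. Those checks also address the reverse worry, that Q1 might look acceptable despite more than one underlying ability.

Tasks could also depend on a single ability while differing in how sharply they separate good from poor foragers. Q1 is sensitive to that, and it would not necessarily mean there are several abilities. But she proposes to report misfit as evidence against the Rasch model, which assumes equal discrimination, so her claim matches her test. Six hundred birds is a reasonable sample for eight items.

I am confident that three filled scores are too few to manufacture meaningful misfit or hide it. I would tell her to go ahead as proposed.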